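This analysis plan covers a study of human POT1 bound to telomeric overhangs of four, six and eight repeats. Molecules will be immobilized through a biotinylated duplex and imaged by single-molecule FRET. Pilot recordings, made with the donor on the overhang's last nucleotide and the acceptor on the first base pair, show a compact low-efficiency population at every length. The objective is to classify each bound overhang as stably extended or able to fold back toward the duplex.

No overhang will be classified until three acceptor sites have been compared under matched conditions: the junction and approximately four and eight base pairs inward, with the donor unchanged. The pilot design cannot distinguish extension from a loop that brings the tip to another part of the duplex, whereas a slightly displaced acceptor may register that loop strongly.

For every construct, we will establish protein-free and bound baselines, then examine several hundred trajectories acquired at ten or more frames per second. Pooled histograms will be secondary because they obscure rare, short events. The primary outcomes are the proportion of dynamic molecules and their FRET distribution at each site. Dwell times will come from the site with the broadest reproducible range. The site with the highest efficiency will locate the closest approach only approximately, since dye orientation and surroundings vary.

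Excursions will be attributed to the bound complex if they survive washout, are independent of POT1 concentration, and occur with competitor-resistant binding. Efficiencies exceeding those of folded bare DNA will count against simple refolding. Negative results will be reported as no approach detected at the tested sites and time resolution.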